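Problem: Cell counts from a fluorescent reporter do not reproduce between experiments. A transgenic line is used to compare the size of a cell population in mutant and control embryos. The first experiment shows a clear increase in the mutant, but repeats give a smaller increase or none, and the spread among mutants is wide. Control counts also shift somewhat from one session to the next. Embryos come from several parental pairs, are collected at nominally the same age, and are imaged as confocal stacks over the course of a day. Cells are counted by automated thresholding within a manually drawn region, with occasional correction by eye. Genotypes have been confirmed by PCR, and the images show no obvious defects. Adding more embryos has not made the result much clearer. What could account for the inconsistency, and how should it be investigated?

The likeliest cause is developmental stage, since embryos of the same nominal age differ and keep developing during a day of imaging. More embryos won't remove that bias. In order, I would consider:

1. Stage and imaging order. Collect within 30 minutes, stage by morphology, and either fix everything together or alternate genotypes during imaging.
2. Reporter brightness. Differences in transgene copy number or laser output move dim cells across the threshold, so brighter embryos seem to have more cells. Use one reporter copy and fixed settings, and segment nuclei in 3D.
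3. Parental background. Modifiers or maternal contribution could explain the wide mutant spread. Compare mutants with their own siblings.
4. Analyst bias. Define the region by anatomical landmarks and make corrections blind.
5. Cell identity. Reporters often label neighbouring cell types faintly, and these may inflate the count in some mutants. Check in single optical sections that the extra cells lie in the right tissue layer, and co-stain for a cell type marker.

Start with the existing data. Plot counts against imaging time, cell brightness and parental pair, then hand-count about 20 coded stacks from the strongest and weakest experiments. If the discrepancy disappears, the analysis is responsible. If it persists, look to stage or parentage, and check brightness with an independent antibody or in situ marker.

Then run one stage-matched, blinded experiment on at least three clutches, treating clutch as a block in the analysis. If the increase vanishes, the first result was probably an overestimate, as striking first results often are.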